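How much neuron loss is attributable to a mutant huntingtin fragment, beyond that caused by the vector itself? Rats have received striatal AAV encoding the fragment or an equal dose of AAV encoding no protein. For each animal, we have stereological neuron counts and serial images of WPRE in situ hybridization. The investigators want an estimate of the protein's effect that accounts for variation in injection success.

Start with what generates the image. Approximately,

density = vector delivered × fraction remaining in surviving cells × detectable RNA per vector genome.

Density compares delivery only if the product of the last two terms is equal between groups. Yet coding RNA fills cells, while null RNA tends to form sparse puncta, probably through nuclear retention or faster decay. This difference can outweigh both substantial neuron death and a higher null dose. Dividing neuron loss by density would thus inflate the control's apparent toxicity and understate the protein's effect.

A useful delivery measure must depend less on RNA per genome. Location qualifies, provided the threshold detects isolated puncta. Outline the territory containing labeled cells across sections and calculate

coverage = territory area inside the striatum / total striatal area.

Vector DNA bypasses RNA altogether, provided it is sampled before degeneration. Check delivery with these two measures, then compare neuron counts without density normalization.

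This argument has limited experimental support and supplies no correction factor. Look for the two cellular patterns in your own counterstained sections.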